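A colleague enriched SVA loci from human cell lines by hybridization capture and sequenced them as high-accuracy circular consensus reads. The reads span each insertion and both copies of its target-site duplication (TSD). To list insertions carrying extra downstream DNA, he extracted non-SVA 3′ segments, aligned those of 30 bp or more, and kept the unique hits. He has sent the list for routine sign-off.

As it stands, the list probably labels some true transductions as ordinary insertions. Capture does not alter the biology: an element may carry as little as 9 bp, often its parent's TSD, and a longer segment may hit both its origin and sibling insertions. His reads are accurate and complete enough to recover both classes.

He should return to the discarded segments, leaving out only poly(A) and isolated changes within it. For each small one, he should identify candidate parents from subfamily and internal variants, then ask whether the extra bases match what directly follows a candidate's tail. The match must begin with the candidate's TSD, which is distinct from the duplication around the new insertion. Candidates should include reference SVAs, because capture may have missed the parent. Repeating the comparison with unrelated flanks will show how small a match remains credible.

For each multiply aligned segment, he should view the reference around every strong hit. An adjoining poly(A) tail, or a TSD pair enclosing both segment and SVA, marks a probable copy. Removing those should reveal the origin. The revised list should distinguish long calls, short calls and unresolved segments.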